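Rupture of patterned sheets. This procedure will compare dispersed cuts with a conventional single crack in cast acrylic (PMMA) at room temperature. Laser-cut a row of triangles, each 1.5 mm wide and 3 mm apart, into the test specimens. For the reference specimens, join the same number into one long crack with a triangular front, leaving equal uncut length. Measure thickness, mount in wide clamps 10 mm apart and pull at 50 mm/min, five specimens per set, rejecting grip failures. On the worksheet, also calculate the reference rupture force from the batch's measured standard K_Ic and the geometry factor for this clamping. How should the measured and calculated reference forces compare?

PMMA is brittle at room temperature, so the first expectation is agreement with F = K_Ic·B·W/(Y√(πa)), where B is thickness, W is width, a is the crack length as defined for Y, and Y is the geometry factor.

That calculation assumes a sharp crack. The triangular outline matters little by itself, because a perfectly sharp V of about 60° or less concentrates stress almost as a crack does. The important difference is at its apex. Standard K_Ic is measured from a razor-started crack, with a tip opening of the order of micrometres, whereas a laser leaves a melted, rounded root, roughly 0.1 mm in radius. This is comparable to or larger than the region that controls fracture initiation in PMMA, so it lowers the local stress and more load is needed to start a crack. The geometry factor does not account for this. Residual stress or microcracks from cutting can offset some of the increase and add scatter.

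Record the root radius under a microscope. To check the calculation, prepare additional references with a razor-tapped precrack and use their measured crack lengths. Keep the laser-cut references for judging the dispersed pattern, since those two sets share the same tips.

Expect the measured reference force to exceed the calculated one, roughly by tens of percent and possibly up to twofold. Report the excess as an effect of notch bluntness, and do not count it as a benefit of dispersing the cuts.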